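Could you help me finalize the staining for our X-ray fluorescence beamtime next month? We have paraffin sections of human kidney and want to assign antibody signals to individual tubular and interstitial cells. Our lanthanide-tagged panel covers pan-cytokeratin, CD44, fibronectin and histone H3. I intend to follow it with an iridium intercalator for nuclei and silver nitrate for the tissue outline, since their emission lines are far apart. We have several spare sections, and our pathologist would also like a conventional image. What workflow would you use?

Leave silver nitrate off every experimental section that receives iridium. The two stains can deposit together as flakes, even with only 10 µM silver for five minutes. Separate emission lines cannot help when both metals are physically in the same particle. You could get a convincing outline along with false nuclei that remain after you discard the silver map.

Here is the workflow I recommend.

1. Finish the antibody incubation and give the sections two washes in Tris-buffered saline (TBS).
2. Incubate with the intercalator for ten minutes, followed by one five-minute TBS wash.
3. Remove salts with a quick dip in doubly distilled water, and let the sections dry overnight at room temperature.
4. After scanning, check that pan-cytokeratin, CD44 and fibronectin together cover the tubules and interstitium.
5. For each, take the 0.5th percentile as low and the 99.5th as high. Compute (intensity − low)/(high − low), clip between zero and one, and average the maps that stained well.
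6. Segment cells from this outline and the nuclear map.
7. Overlay the counterstain channels to look for shared flakes, and compute Pearson correlations of per-cell means. Iridium should agree with histone H3. Locate any surprising correlation in the images before giving it a biological meaning.
8. Stain the scanned section with hematoxylin and eosin and align the images for your pathologist. Eosin may look paler where scanning was intensive.

For future panels, consider a rhodium intercalator as the tissue counterstain, with H3 marking nuclei.

The flaking is a bench observation whose extent, concentration dependence and mechanism remain unsettled. Chloride from TBS may contribute, but neither removing it nor diluting the silver is a proven remedy. Should silver become essential, give your spares iridium alone, silver alone and both, rinsing with water before silver and starting near 10 µM. Proceed only if the combination has no flakes and preserves the nuclear pattern.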